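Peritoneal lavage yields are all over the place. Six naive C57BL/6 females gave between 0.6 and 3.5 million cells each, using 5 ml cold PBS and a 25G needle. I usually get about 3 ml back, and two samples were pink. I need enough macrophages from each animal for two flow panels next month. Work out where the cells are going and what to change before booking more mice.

Most of your missing cells are probably still in the mouse, in unrecovered fluid or never dislodged. A naive B6 female should give roughly 2 to 4 million cells, a third to a half of them macrophages. Recovering only 3 ml can't explain a sixfold spread by itself, so I'd change these things, in order.

1. Improve the wash. Peel back the skin, leaving the peritoneal wall intact, and inject 5 ml of cold calcium- and magnesium-free PBS with 2 mM EDTA and 2% FBS through a 27G needle. Massage gently for a timed minute.

2. Withdraw slowly with a 21G or 23G needle, tenting the flank away from fat and gut, which plug the tip. Aim for at least 4 ml back, then repeat and pool. Collect the remainder with a transfer pipette through a small incision.

3. Avoid bleeding. Pink means blood, which distorts counts and traps cells in clots. Use CO2 and avoid cervical dislocation before lavage if your protocol allows, and stay clear of liver and spleen. Give pink samples a brief ACK lysis before counting.

4. Limit handling losses. Macrophages stick to warm plastic, so use polypropylene on ice and spin at 350 g for five minutes at 4°C.

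Before booking, practise on two or three surplus mice. Record recovered volumes and count each wash separately, before and after spinning. A second wash rivalling the first points to poor massage or recovery, while a drop after spinning means handling losses. If both washes are sparse despite good recovery, check your counter against a haemocytometer.

About 300,000 to 500,000 total cells per panel is ample for macrophage phenotyping, so 1.5 million per mouse covers both, with pooled leftovers for controls. If an animal falls short, 200,000 per panel will still resolve the main populations. Don't use thioglycollate to raise yields, because it replaces the resident macrophages with recruited ones.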